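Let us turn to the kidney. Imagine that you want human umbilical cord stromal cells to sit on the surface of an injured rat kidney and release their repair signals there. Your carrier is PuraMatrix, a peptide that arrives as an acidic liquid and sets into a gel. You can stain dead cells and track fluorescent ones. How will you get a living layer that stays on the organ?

Many of you would reach for sodium hydroxide. Leave it on the shelf. Neutralizing this peptide in advance makes lumps, and more cells die. You can sonicate the lumps and recover viability, but you get a milky material that a beating heart sheds within an hour. The network probably needs to finish forming on the organ itself.

Instead, sonicate the untreated stock and prepare 1.6–2.0% peptide in about 10% sucrose. When the organ is exposed, gently add an equal volume of cells in Hanks' balanced salt solution and drip it on. You now have 0.8–1.0% peptide. Go weaker and it holds badly, while at 1.2% you start killing cells. The pH will be 4–5, which several kinds of stromal cell tolerate for an hour.

This recipe comes from heart work, so cord cells and kidneys require testing. Compare several concentrations with saline for cell death at ten and sixty minutes. Reject anything that runs down an upright slide in five minutes. Above all, find your labeled cells on the kidney an hour after closing, because even that milky material passes the slide test.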